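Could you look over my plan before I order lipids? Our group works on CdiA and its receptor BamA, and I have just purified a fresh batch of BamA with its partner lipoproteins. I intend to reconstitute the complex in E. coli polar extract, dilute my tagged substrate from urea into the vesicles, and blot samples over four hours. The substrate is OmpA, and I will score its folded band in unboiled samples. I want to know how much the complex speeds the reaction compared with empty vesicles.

Polar extract is the customary choice, and its flaw appears when the readout is CdiA self-cleavage. CdiA seems merely to dock on BamA and insert itself, so it needs a bilayer that suits it, such as DMPC, and does not cleave detectably in extract. Your substrate, however, is OmpA. You are measuring BamA's own barrel-folding activity, which extract supports, so that problem does not arise. Order the extract and proceed as planned. Prepare empty vesicles identically, calculate folded/(folded + unfolded) at each time point, and compare the two rates.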